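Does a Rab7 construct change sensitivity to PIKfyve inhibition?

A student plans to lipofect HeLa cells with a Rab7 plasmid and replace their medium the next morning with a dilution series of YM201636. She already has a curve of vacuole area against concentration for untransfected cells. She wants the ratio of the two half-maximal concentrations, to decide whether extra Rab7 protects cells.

Vacuole area reflects dissolved drug. One medium replacement leaves transfection reagent behind, which can precipitate YM201636. If a fraction f stays dissolved at the curve's midpoint, then:

Apparent EC50 = true EC50 / f.

Only transfected cultures carry reagent, so the ratio is inflated by 1/f, mimicking protection. Because f is unknown, remove the residue: wash both groups at least three times with warm, drug-free complete medium, then dose and collect both curves afresh. This precaution comes from bench observation, so check that crystals are absent and that mock-transfected and untransfected curves agree.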